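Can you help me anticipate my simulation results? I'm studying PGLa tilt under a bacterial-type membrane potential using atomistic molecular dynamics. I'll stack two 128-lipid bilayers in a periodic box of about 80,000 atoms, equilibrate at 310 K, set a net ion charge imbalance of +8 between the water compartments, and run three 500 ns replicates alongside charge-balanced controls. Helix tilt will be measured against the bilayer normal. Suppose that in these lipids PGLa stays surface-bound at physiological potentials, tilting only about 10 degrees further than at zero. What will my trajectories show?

Let's first convert the charge imbalance into a voltage. Each bilayer has 64 lipids per leaflet, giving roughly 42 nm². At about 1 µF/cm², our two bilayers in parallel have a capacitance of roughly 8 × 10⁻¹⁹ F. If +8 means compartments at +4 and −4, we get about 0.8 V. If it means +8 and −8, we get about 1.5 V. Nonpolarizable lipid models often have lower capacitance, which could nearly double those values. A bacterium holds roughly 0.15 V, so we are at least about five times too high.

Would our controls cancel that? They share the lipids and force field, but only the charged system experiences the extra torque on the helix and the electrical stress on the membrane. That stress scales with voltage squared, making it roughly 25 to 100 times physiological or more. It stays in the difference we measure. If a pore opens, a few ions crossing will discharge the imbalance, so later frames would represent a perturbed membrane at a much lower voltage.

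We also need to remember that the two bilayers experience opposite fields along the box axis. Only PGLa bound on the positive side mimics attack from outside a bacterium, so pooling peptides from opposite polarities would mix different responses.

Our trajectories are therefore unlikely to give a faithful 10-degree shift. The controls should stay surface-bound, while the charged runs will probably show exaggerated tilting or deeper insertion. Water defects, pores and possibly translocation become likely toward the upper voltage range, although the bilayers may survive 500 ns at the lower end. We should calculate the actual potential from the charge density and reduce the compartments to about +1 and −1, giving roughly 0.2 V or somewhat more. Larger bilayers or a constant applied field would let us set 0.15 V more closely.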